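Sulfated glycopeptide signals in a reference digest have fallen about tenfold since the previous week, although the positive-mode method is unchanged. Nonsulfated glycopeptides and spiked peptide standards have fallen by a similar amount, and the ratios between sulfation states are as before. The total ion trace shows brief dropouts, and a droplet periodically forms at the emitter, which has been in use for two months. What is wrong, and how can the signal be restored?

The emitter is most likely fouled or worn, and replacing it should restore the signal. The droplet and dropouts show that the spray is repeatedly collapsing, and two months is a long life for a tip. Because all analytes have fallen together and the sulfation ratios are unchanged, there is no reason to suspect sulfate loss.

With the voltage off, fit a new emitter of the same type, making sure that the connection is fully seated and leaves no gap. Return it to the previous position, typically a few millimetres from the inlet, and let solvent flow for 10 to 15 minutes. Start at the usual voltage, commonly 1.8 to 2.2 kV at 300 nL/min, and adjust in 0.1 kV steps to just above the onset of stable spray. Check this at the aqueous starting conditions, where spraying is hardest. If the emitter is integral to the column, make the checks below before replacing the whole assembly.

Should droplets persist, examine the high-voltage contact next, since a dirty or loose junction gives the same symptoms. Clean and reseat it, and check that the spray current is steady. After that, look for bubbles or a small leak, suggested by bubbles at the tip, damp fittings or pressure that is lower or less steady than last week. Remake any suspect fitting and purge the pumps with fresh, degassed solvents.

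If the spray becomes stable but the signal stays low, clean or exchange the ion transfer tube, which sputtered droplets may have contaminated. Infusing calibrant will then separate the remaining possibilities: a normal response points to the LC or injection, while a weak one points to the ion optics and may require service.

Before resuming, inject the reference digest two or three times and look for areas within about 20 to 30% of their earlier values. Rerun samples acquired since the last good reference, because normalization cannot recover peaks that were missed.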